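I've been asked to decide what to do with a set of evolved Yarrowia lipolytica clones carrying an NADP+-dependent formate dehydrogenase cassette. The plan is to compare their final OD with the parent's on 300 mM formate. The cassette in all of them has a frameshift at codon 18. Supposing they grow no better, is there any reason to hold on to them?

With a working enzyme, I'd be wary of a tie. Oxidative stress can hide its benefit in this yeast, and I'd compare strains with and without the antioxidant BHT. I'd also measure reactive oxygen species, since labs get differing answers on how extra NADPH affects them. But a frameshift that early leaves no functional dehydrogenase, so an antioxidant has no benefit to uncover. A tie would mean just what it appears to mean. I'll retire these clones, correct the reading frame and transform again.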